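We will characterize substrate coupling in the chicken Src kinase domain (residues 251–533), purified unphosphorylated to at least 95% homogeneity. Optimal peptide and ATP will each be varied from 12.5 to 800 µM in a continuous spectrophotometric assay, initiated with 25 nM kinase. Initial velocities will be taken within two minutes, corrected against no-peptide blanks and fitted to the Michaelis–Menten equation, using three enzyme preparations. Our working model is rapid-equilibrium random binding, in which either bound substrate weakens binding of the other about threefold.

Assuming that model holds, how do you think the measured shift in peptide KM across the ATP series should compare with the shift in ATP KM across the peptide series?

Let's draw the binding square, with free enzyme, two binary complexes and the ternary complex. Both routes to the ternary complex have the same free energy change, so if ATP weakens peptide binding threefold, peptide must weaken ATP binding threefold. Under rapid equilibrium, each apparent KM equals its own binary dissociation constant multiplied by 3(K + S)/(3K + S), where S is the other substrate's concentration and K is that substrate's binary dissociation constant.

Could our finite concentration range spoil the symmetry? We reach neither zero nor saturation, so each shift will fall short of threefold. For an illustrative K of 50 µM, going from 12.5 to 800 µM gives about 2.3-fold. For 20 or 200 µM, it gives about 2.1-fold. Even a tenfold difference between the affinities therefore need not matter much. A marked mismatch would need one constant near or beyond the ends of our range, which is unlikely for ATP and an optimal peptide.

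We should also consider activation-loop autophosphorylation, which could make the enzyme at high ATP different from that at low ATP. To mimic this coupling, a substantial fraction would have to convert during the measurement. But the reaction is intermolecular, we have only 25 nM kinase, peptide competes for the active site, and we read within two minutes of adding unphosphorylated enzyme. Conversion should be small, and linear progress curves at high ATP would support that.

So we expect the two shifts to have the same direction and about the same size. Peptide KM should rise with ATP, and ATP KM should rise with peptide, each by roughly two- to 2.5-fold over this range, with the same threefold limit. We can fit the whole grid with one shared coupling factor, which should come out near three, and should not read small differences between the raw shifts as asymmetric coupling.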